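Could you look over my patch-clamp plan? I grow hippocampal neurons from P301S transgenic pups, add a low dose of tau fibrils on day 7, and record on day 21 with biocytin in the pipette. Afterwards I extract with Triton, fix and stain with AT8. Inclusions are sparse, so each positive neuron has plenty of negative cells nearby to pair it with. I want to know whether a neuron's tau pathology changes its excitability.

The Triton step before fixation is what catches my eye. It can strip away widespread, seed-induced AT8 staining, so your negative cells may be affected too. With a fraction f of controls equally impaired, you measure (1 − f) times the true effect. Support for this staining pattern is limited and functional findings vary between labs, so begin by testing your own preparation.

1. Fix pilot seeded and unseeded P301S coverslips in 4% paraformaldehyde without detergent. Then permeabilise and stain for AT8 and a neuronal marker. If negative neurons are scarce, reduce the dose or incubation. Failing that, use unseeded cultures as the reference, which cannot establish cell autonomy.
2. Patch seeded and unseeded neurons of both P301S and wild-type genotypes.
3. If AT8 separated the pilot cultures, stain recorded coverslips without extraction, and extract sisters to confirm insoluble aggregates. If it did not, for instance because both stained strongly, classify cells blind as inclusion-bearing or inclusion-negative using MC1, pFTAA or extraction, and skip steps 5 and 6.
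4. Image each filled soma and its processes sensitively, adding a short exposure for inclusions. Match settings across conditions.
5. Take thresholds for somatic intensity, neuritic intensity and puncta density from identically processed unseeded P301S neurons. Their 95th to 99th percentiles are unvalidated starting points.
6. Blind to the recordings, score dense somatic aggregates as inclusion-bearing, and diffuse or punctate signal above baseline without inclusions as early pathology. Call a cell apparently unaffected only if its soma and every traceable process stay within baseline.
7. Compare classes within coverslips and vary the thresholds. If the pilot succeeded, also plot excitability against continuous AT8 burden.

Whichever stain you use, compare negative neighbours with unseeded P301S neurons before trusting them as controls. Any deficit could arise from undetected pathology or from the surrounding network.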